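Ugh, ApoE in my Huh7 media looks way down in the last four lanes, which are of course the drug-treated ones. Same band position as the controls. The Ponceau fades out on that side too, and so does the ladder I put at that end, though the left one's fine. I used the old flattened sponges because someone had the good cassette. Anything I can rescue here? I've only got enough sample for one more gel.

This looks like uneven transfer from the flattened sponges, since the drug can't fade your ladder. You can't judge ApoE from this blot, and Ponceau normalisation won't reliably correct it.

If you kept the gel, Coomassie it. More protein left on the faint side would confirm the problem, though transferring the remainder won't give trustworthy numbers.

Before using your last sample, test the good cassette and fresh sponges with ladder and spare lysate across a gel. If you're stuck with the old sponges, add filter paper until the sandwich is snug.

Then alternate control and treated lanes, with ladder at both ends. Roll out bubbles, transfer fully submerged and cold (100 V for an hour is typical), and check Ponceau before blocking. If you can, save a few microlitres of each sample for ELISA as a backup.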